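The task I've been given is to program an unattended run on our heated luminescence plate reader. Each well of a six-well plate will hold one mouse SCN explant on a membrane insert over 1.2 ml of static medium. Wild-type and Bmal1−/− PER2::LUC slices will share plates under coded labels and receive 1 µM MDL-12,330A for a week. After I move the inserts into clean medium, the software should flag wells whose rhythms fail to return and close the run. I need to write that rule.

The tempting rule is to close a plate once some wells are cycling and flag the others. That would mostly sort my slices by genotype. Following chronic MDL-12,330A, wild-type SCN recovers immediately after one washout, while Bmal1−/− SCN usually restarts only after a second. I have qualitative descriptions to go on and no recovery statistics, but these are the same tissue, dose and static culture, and a different detector gives me no reason to expect otherwise.

So the first flag must mean "wash again". I can apply it to every arrhythmic well without breaking the code. I'll lift those inserts into a clean plate of drug-free medium containing 0.1 mM luciferin and resume reading at 36 °C. I don't need to know whether the wash or the extra time does the work, since I'm supplying both.

The software must also fit the baseline and detect peaks individually, because mutant intervals scatter widely around 18 hours.

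With no established timing to copy, I'll set the second transfer for day six after the first and block any final failure flag until seven days after that.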